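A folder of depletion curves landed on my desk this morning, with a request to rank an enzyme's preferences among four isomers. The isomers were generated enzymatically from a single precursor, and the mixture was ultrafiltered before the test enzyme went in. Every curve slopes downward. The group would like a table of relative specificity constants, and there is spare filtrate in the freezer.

A quick fit could award four specificity constants to an enzyme with one substrate. The generating enzyme is reversible, and any that escaped the filter would keep converting the other isomers into the one being used. Three of my constants would then describe that resupply.

Before fitting anything, I need evidence that the filtrate is inactive. Watching it alone is useless, since an equilibrated mixture looks steady regardless. I will dose it with extra precursor and monitor isomerisation for a whole assay period, using a fresh batch too in case freezing has killed the activity. An active filtrate needs a different cleanup and another test.

I also need to see what was made. Four losses with one product would suggest interconversion, unless several products coelute or the reaction destroys the stereocentre that distinguishes them. Early samples and reactions on individual isomers should sort that out.

If the filtrate is inactive, and neither the buffer nor the test enzyme preparation interconverts the isomers, losses with matching products will establish acceptance. For now, I can say only that at least one isomer reacts, and the table must wait.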